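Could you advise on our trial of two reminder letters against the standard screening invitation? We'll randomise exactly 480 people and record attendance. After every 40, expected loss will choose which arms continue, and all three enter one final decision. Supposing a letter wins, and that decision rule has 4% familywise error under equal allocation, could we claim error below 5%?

Not on that basis, because your early results determine which estimates get more data. When measurement ends on a striking value that still counts, chance has no opportunity to even out.

A letter could be dropped for looking convincingly good after about thirteen recipients, and go on to win. Or an unlucky standard invitation could be dropped, flattering both letters. You might then adopt a useless letter more often than you claim.

Dropping by expected loss can push familywise error above target despite a fixed total and an unchanged final rule, probably through such frozen estimates. Simulate all 480 people with dropping active and equal attendance rates. Move the first look from 40 to 80, then 120 and onward, until error is at most 5%, and check power. Tune any early stopping threshold only after that.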